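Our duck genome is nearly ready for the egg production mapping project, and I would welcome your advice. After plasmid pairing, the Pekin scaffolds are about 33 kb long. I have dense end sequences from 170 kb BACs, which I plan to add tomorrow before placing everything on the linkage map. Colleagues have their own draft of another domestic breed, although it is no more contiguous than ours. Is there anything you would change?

Hold the BACs back. They reach about five scaffolds away, so even dense pairs can leave neighbors in separate, interleaved chains and exaggerate the genome's length. Make shorter links first using your colleagues' draft, which will mostly be broken in different places. Confirm collinearity with your map, align the drafts, and join scaffolds that unique anchors place consecutively on one of theirs, with two pieces of support each. Use their layout while keeping only your own bases. Then add the BACs, anchor to the map, and check the span against genome size.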